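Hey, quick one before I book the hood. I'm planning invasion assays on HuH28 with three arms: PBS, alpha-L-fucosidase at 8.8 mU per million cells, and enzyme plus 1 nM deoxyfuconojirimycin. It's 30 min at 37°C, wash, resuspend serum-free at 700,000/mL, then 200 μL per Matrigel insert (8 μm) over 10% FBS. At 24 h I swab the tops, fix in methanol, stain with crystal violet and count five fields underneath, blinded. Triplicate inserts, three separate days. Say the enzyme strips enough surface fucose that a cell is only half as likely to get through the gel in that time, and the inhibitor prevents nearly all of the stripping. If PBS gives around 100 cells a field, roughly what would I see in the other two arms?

You'd expect about 50 cells a field with the enzyme and close to 100, perhaps 90 to 100, with enzyme plus inhibitor. Every insert gets the same 140,000 cells, so halving each cell's chance of crossing should halve the count underneath.

That count also depends on cells surviving and dividing, so I did wonder whether the enzyme could lower it by either route. To mimic your effect, it would have to kill about half the cells or cost them a whole doubling relative to PBS. Neither is likely here. Fucosidase trims terminal sugars without breaching the membrane, and it's only on the cells for 30 minutes before you wash it off. HuH28 also grows slowly, and the cells start serum-free and spend part of the 24 h getting through the gel. Taking a rough doubling time of two to three days, even complete arrest for the entire assay would only lower the count by 20 to 30%. Any realistic slowing after such a brief treatment would cost much less, and would probably disappear into the scatter between inserts.

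So go ahead and book the hood. You should see roughly 100 for PBS, 50 for enzyme and 95 for enzyme plus inhibitor, with the drop reflecting reduced invasion. Absolute counts will wander between days, so express each arm relative to that day's PBS and treat the three days as your replicates.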